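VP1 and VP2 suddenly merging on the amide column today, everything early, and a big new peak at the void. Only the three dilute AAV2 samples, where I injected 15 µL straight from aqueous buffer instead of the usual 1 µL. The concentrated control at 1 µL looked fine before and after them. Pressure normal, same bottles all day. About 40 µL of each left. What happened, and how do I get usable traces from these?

The 15 µL of aqueous buffer did it. Water is the strong solvent in HILIC, so the plug carried protein down the column before it could bind. The void peak is probably unretained protein plus buffer components. Your control ran well afterwards, so the column is fine.

I'd load the same amount in small portions. Make 1 µL injections during an isocratic hold at about 85% acetonitrile, a minute or so apart, then run the gradient once. The protein accumulates at the column head while each water plug washes through. Five to ten injections may be enough, especially with fluorescence at 280 nm excitation and 350 nm emission, leaving you plenty for repeats.

Rehearse on the control, diluted in the same buffer to match your samples. If its resolution, total area and VP ratios agree with a normal injection of the same mass, go ahead. Use low-binding, low-volume vials, and check that the injection mode doesn't consume extra sample with each draw.

If your software won't stack injections, bring 10 µL of sample to 75% acetonitrile with your usual acid and inject it immediately, loop size permitting. Protein and salts can precipitate, so check recovery on the diluted control first. Avoid spin concentrators, which could lose much of such a small AAV2 sample, and don't report ratios from today's three traces.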